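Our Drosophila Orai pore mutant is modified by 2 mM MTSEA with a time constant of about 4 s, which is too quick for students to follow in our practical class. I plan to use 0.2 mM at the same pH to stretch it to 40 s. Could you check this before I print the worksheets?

Tenfold dilution might only double your time constant. Millimolar MTSEA can nearly saturate modification, possibly because the cysteine becomes exposed slowly. This is not established for your site, so measure it first.

Record at 2 and 0.1 mM at the same pH, and plot τ against 1/C with a free intercept. Fit τ = a + b/C, where a is the shortest attainable time constant. With τ in seconds, choose C = b/(40 − a), then confirm that concentration experimentally. Your 0.2 mM choice holds only if the intercept is negligible.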